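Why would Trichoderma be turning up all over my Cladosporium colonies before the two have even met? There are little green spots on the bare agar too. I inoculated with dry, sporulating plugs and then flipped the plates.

You have almost certainly scattered Trichoderma spores across the plates. Dry conidia fall off a sporulating plug when it is carried or the plate is flipped, and each landing site starts a new colony. The green spots on bare agar fit this, although some may be Cladosporium, which sheds just as readily. Trichoderma spreads quickly and starts white, whereas Cladosporium stays compact and olive, with a dark reverse.

I'd restart, since these plates won't give reliable interaction measurements.

1. Take Trichoderma plugs from the white margin of a two or three day old culture, before it sporulates.
2. Inoculate Cladosporium first, using 2 to 5 µl of spores in 0.05% Tween 20, and let the drop soak in. A head start of three to five days helps because it is slower.
3. Place the Trichoderma plug mycelium down, without passing it over the rest of the agar.
4. Use plates free of condensation, incubate them lid up and move them gently.

Include a plate with only Cladosporium and an uninoculated one, handled alongside the others. If Trichoderma appears on both, clean the workspace and tools and check the medium. If it appears only with Cladosporium, purify that stock from a single colony. Should satellites persist only on the dual plates, try spotting Trichoderma spores suspended in cool 0.2% agar.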